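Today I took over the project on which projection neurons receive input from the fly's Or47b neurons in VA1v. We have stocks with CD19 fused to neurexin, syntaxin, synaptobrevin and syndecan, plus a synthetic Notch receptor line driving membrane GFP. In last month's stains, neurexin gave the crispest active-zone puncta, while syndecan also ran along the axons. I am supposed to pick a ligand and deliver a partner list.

Those images cannot rank the ligands. Neurexin and syntaxin fusions can look presynaptic and still light up neighboring glomeruli, probably through ligand left at ordinary membrane contacts. Syndecan can be visible along axons and still trace selectively. So I expect synaptobrevin and syndecan to do best, but labs disagree, and I should find out in our stocks.

Which cells would expose an error? A projection neuron with its only dendritic tuft in another glomerulus would. I will drive each ligand in Or47b neurons and express the neuroligin-tailed receptor broadly in projection neurons, leaving out local interneurons that would obscure the tufts. Siblings lacking the ligand driver give me background. Any ligand yielding more mismatched uniglomerular cells than those siblings is out. Multiglomerular cells get their own column.

If expected VA1v cells are missing, I will stain for the receptor's tag. A second ligand copy may reveal more partners, but then I must recount mismatches. I will report the fraction of lobes showing each partner with each passing ligand, and call anything new a candidate pending electron microscopy or paired recordings.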